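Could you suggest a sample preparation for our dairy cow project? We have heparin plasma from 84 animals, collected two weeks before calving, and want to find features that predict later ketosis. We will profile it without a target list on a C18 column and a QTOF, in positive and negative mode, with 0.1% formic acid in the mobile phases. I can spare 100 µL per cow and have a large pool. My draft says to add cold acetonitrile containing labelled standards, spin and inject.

Add one step to your draft: make the plasma 1% formic acid by volume, and only then add acetonitrile. Direct precipitation can give lower, less consistent peaks. The suspected cause is that hydrophobic metabolites stay on carrier proteins and are discarded in the pellet unless acid frees them. Your labelled standards could look fine throughout, as they never equilibrate with those proteins.

Dose and order matter most. Less than about 1% falls short, while going up to 5% adds nothing. Neither your acidic mobile phase nor acid added to the supernatant will restore the signal. Acid mixed into the acetonitrile does work, with slightly poorer reproducibility.

1. Thaw the plasma on ice. Divide the sample volume by (stock percentage − 1) to find the acid volume. For 100 µL and a 10% aqueous stock, add 11.1 µL.
2. Vortex for 30 seconds and return to ice, keeping the contact time short and the same for all tubes.
3. Add four volumes of cold acetonitrile with your standards, about 445 µL, and vortex for 30 seconds.
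4. Chill for 30 minutes, centrifuge at 16,000 × g for 15 minutes at 4 °C, and collect the supernatant.
5. Take blanks and pooled controls through identical steps.

The solvent ratio, times and spin are ordinary starting values.

Support for this comes from a single laboratory, so test it on your bovine pool first. Prepare at least five replicates with acid and five without, run both modes, and calculate each feature's CV as 100 × standard deviation / mean. Switch if intensity rises, more features fall below 30% and 5% CV, and your key compounds are preserved. Expect stronger peaks in both modes and tighter replicates chiefly in positive mode. Ignore a small drop in feature count. Validate polar amino acids and acid-labile targets separately, since some lose signal, and use one extraction for the entire herd.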